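A stained biofilm well has a ring at the air surface and a film on the bottom. I read that oxygen-free respiration can mainly build the film, while an empty plasmid can thicken the ring until dissolving both together hides the response.

My other reading concerned trypanosomes given carbon-13 acetate. Their fatty acids take up about as much as their sterols do, yet show no enrichment, probably because a large, partly scavenged stock dilutes the label. In each case an indifferent majority buries the part that changes.

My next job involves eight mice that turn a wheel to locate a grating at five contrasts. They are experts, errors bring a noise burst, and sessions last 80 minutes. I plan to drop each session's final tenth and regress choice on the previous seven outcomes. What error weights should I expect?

My regression is another total over unlike parts. Engaged trials correspond to the bottom film or new label, and disengaged spells to the ring or old stock. But these spells aren't inert. The mouse repeats one side and makes a disproportionate share of its errors, so I could get apparent repetition even if engaged mice switch. I would then see positive weights that hardly fade with lag, and more repetition as errors accumulate.

I can't spot these parts as I would a ring, and trimming misses mid-session spells. My primary analysis will therefore be a hidden Markov choice model, with one to four states compared on held-out sessions. I'll assign trials at a posterior probability above 0.8 and refit by state, keeping the original lags. Engaged switching is known from only one task, so I'll treat it as a prediction to test.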